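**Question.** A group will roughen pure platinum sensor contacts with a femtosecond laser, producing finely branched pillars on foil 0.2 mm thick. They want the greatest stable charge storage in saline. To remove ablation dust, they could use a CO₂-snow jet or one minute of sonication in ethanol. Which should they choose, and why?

**Model answer.** The useful material is exposed to the very process that removes the waste. Such processes detach whatever is least firmly held, wanted or not. For example, withdrawing magnesium to split ribosomes into their two subunits also releases some of their own proteins, which then appear not to belong.

The branches are the vulnerable components here. Losing them would reduce the working area and make a good laser recipe look mediocre.

Which cleaner is gentler has to be learned by measurement. For Pt-10Ir textured near 10 J/cm², a minute's ethanol sonication can detach 5–10 µm fragments, cutting charge storage and capacitance although the surface remains richly structured. Snow removes smaller fragments, up to 2–4 µm, with comparable stability and generally better performance.

Snow is therefore the first choice, subject to a check on pure platinum. The group should image fixed sites before and after each cleaner, then run 45 voltammetry cycles on at least three contacts per treatment, including uncleaned controls. After imaging again, they should select the stable surface that stores most charge.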